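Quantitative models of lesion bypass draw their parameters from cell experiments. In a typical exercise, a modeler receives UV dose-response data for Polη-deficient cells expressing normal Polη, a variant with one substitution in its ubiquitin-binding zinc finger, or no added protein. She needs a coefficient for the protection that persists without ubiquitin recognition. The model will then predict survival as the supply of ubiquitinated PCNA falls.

These curves cannot yet fix the coefficient. A mutated finger can reduce Polη's accumulation on chromatin and impair survival much more than deleting the finger does. Every prediction would then exaggerate dependence on ubiquitin.

Request expression-matched stable pools carrying residues 1–511 with a C-terminal nuclear localization signal, and full-length protein mutated in PIP2, the PCNA-binding box lost by truncation. Ask also for immunoblots of nuclease-released chromatin from all lines, with and without UV.

Using doses that leave 37% survival, calculate L = (wild type − construct)/(wild type − vector). If the point mutant is depleted from chromatin and has a larger L than the truncation, take L(truncation) − L(PIP2 mutant) as the finger's share, and one minus that as the coefficient.

PCNA-binding boxes can mask this share, so compare the full-length triple PIP mutant with the truncation mutated in PIP1 and PIP3. Poorer rescue by the latter argues for keeping a finger-dependent term. Run the model over a range of coefficients, because the truncation also removes partner-binding and regulatory sites.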